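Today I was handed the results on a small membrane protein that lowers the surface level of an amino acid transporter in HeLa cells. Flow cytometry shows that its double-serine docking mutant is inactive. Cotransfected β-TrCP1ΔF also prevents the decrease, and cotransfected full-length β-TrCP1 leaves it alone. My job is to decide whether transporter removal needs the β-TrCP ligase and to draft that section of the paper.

This pattern arises whenever something important must reach the motif. Mutation wrecks the site and ΔF blocks access, whichever partner normally acts there. The harmless full-length control cannot identify that partner, since equal expression need not mean equal occupancy. For now, my draft will say "requires an intact motif and is blocked by a motif-binding receptor fragment."

To go further, I need to delete both β-TrCP paralogs and reintroduce receptor. I will compare normal protein and mutant in the parental, deleted and rescued backgrounds. Each surface signal gets divided by its own background's empty-vector signal, because receptor loss could shift the baseline. I will measure total transporter and uptake separately.

If deletion closes the gap between normal and mutant protein and rescue reopens it, I can claim ligase dependence. A remaining gap would support another role for the motif.

Activity after siRNA would only earn the words "persists after knockdown," even if a known substrate were stabilized. This reasoning rests mainly on HIV-1 Vpu, where labs disagree, so I need the answer from our HeLa cells.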